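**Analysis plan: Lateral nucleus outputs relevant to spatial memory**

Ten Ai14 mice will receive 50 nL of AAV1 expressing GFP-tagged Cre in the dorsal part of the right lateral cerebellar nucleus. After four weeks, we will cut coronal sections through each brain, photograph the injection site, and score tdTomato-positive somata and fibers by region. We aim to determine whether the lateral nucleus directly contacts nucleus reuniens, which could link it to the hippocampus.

**Source of labeling.** Reuniens receives parabrachial input, and virus may reach parabrachial neurons along the superior cerebellar peduncle. Neither a contained site nor replication will therefore count as proof of cerebellar origin.

Before scoring reuniens, we will survey the full right parabrachial nucleus, including its external lateral subnucleus, and adjoining cerebellar, vestibular, and cochlear nuclei. At constant settings, nuclear GFP will be classed as core-like, suggesting infection, or as weak as in ventrolateral thalamus, suggesting transsynaptic transfer.

**Exclusions.** We will remove mice with substantial parabrachial infection or pronounced labeling of its outputs, such as dense right central and basomedial amygdala fibers. Because the evidence is qualitative and no cutoff or safe volume is validated, images supporting each decision will be published.

**Analysis.** Among retained mice, reuniens counts will be plotted against residual parabrachial infection. An association would favor leakage without disproving a projection.

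**Reporting.** Targets established by conventional tracing will be reported normally. Reuniens will be designated unresolved unless a retrograde tracer confined to it labels lateral nucleus neurons.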